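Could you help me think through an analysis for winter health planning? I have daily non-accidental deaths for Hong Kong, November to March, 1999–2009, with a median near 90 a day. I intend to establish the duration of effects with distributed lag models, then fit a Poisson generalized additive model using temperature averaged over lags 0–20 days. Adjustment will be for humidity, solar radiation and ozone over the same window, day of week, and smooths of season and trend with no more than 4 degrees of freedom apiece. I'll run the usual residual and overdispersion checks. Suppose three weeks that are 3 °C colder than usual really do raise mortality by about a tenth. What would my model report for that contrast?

With season and trend smoothed out, your model learns from periods that were colder or milder than usual for the time of year. The coefficient on the 21-day mean approximates the cumulative effect of a sustained temperature change, which is the contrast you want.

Influenza also kills in winter, but its regular timing is largely absorbed by the seasonal smooth. To mimic your effect, epidemics would have to coincide consistently with unusually cold weeks. Influenza accounts for roughly a few percent of winter deaths, and its timing depends heavily on strains and immunity, so chance overlap across ten winters should shift the estimate only slightly. Any influenza that cold itself promotes belongs in the total effect for planning purposes.

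Your model should therefore report a relative risk near 1.10, or about 3.2% more deaths per degree colder. That is about nine extra deaths a day, or 190 over three weeks at that level. With some 135,000 deaths, I would expect a 95% interval of very roughly 1.07–1.13.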